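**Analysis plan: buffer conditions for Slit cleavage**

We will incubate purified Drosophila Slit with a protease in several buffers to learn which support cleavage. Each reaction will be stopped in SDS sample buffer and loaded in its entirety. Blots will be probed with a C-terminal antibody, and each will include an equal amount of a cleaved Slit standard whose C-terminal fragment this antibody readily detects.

Cleavage will be scored from the appearance of the C-terminal fragment. That readout needs care in fly embryo extracts, some of which seldom show the fragment even when Slit has been cut. Experience differs from lab to lab, so such extracts should be checked with antibodies to both ends and searched near 40 and 80 kDa.

Here, everything in the tube reaches the gel, and no pellet or medium is set aside. The standard also shows where the fragment runs and that it transfers and stains on the same membrane. One antibody is therefore sufficient.

We will subtract local background from the band that matches the standard, then divide by the standard's signal, using exposures within the linear range. A protease-free reaction in each buffer will reveal any fragment already present in the substrate. Reactions with no increase over that control will be reported as having no detectable cleavage. The buffer that consistently gives the largest increase will be adopted for subsequent digests.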